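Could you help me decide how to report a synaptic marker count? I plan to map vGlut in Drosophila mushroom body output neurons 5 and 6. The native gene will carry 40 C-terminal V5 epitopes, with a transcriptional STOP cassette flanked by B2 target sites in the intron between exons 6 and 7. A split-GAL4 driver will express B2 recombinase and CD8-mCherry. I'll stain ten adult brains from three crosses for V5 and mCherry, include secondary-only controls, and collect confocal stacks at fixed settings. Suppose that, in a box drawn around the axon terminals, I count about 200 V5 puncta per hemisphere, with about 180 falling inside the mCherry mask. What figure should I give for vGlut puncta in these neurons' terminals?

I first want to know whether V5 could appear without recombination. If transcription passed through the STOP cassette and the intron were spliced out, other glutamatergic neurons could make tagged vGlut, and 40 epitopes would make it easier to see. Secondary-only controls would miss this because they lack the V5 antibody, so subtracting them would cancel neither leak nor nonspecific primary binding.

The counts let me size that risk. Leak should label neighbouring glutamatergic terminals throughout the box, yet only 20 puncta lie outside the mask. If the mask occupies, for illustration, a fifth of the volume, and all 20 represent evenly spread background, I would expect about five false puncta inside, or 3% of the count. Even a mask filling half the box would imply only about 20. Substantial contamination would need background concentrated on precisely these terminals, which is unlikely. Leak within the target neurons would still mark their own vGlut.

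I also wonder whether the two labels define the same territory. Recombination is permanent, whereas mCherry reflects recent driver activity, so a cell that expressed B2 earlier could carry V5 alone. Thin branches could also fall below the mask threshold. Either could explain the outside puncta, but including all of them would change the count by only about 11%, and I have no basis for assigning them to these neurons.

I would report about 180 vGlut-V5 puncta per hemisphere within the terminals of neurons 5 and 6 combined, noting that this is 90% of the roughly 200 in the box. I would use a three-dimensional mask and call them puncta, since they need not correspond one to one with synapses. A stained sibling lacking recombinase would document the background directly, but I would not expect it to change the figure materially.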